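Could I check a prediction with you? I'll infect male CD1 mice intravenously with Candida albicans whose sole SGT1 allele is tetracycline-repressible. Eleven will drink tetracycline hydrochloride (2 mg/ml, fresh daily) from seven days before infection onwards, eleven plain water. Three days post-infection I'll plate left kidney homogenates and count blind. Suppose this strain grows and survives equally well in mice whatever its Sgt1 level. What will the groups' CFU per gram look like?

Tetracycline in this system binds an engineered regulator and shuts off SGT1 transcription, so the treated mice carry Sgt1-depleted fungus. You've stipulated that this costs the fungus nothing, which leaves only the question of whether ten days of the drug could shift kidney counts by itself.

Dosing in drinking water gives blood levels of roughly a microgram per millilitre or less, far below what directly inhibits Candida. It will disturb the gut bacteria, which would matter for intestinal colonisation, but your inoculum goes straight into the blood and seeds the kidneys within minutes to hours. Day 3 burden depends mostly on that dose, fungal growth and the early phagocyte response. Any indirect effect on the mouse should be small beside the usual severalfold scatter between animals.

So I'd expect about the same CFU per gram in both groups. On a log plot, the two sets of eleven should overlap broadly, with similar geometric means and established kidney infection in both.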